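To map salicylate across a tissue slice, analysts spray on a crystalline coating that helps a laser ionise it. Peracetic acid improves the signal, but only in a narrow range. Go modestly over, and you do worse than without it, probably partly through uneven crystals.

Now think of blood vessels grown on a chip. Medium from tumour cultures makes them tumour-like, and more of it raises the markers further. But flow becomes unreliable, probably through overstimulation. Both treatments help until there is too much of them.

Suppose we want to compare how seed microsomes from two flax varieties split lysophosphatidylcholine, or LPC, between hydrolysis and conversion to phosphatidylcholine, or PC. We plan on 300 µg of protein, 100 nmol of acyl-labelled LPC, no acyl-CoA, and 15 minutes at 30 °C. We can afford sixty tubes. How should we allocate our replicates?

Notice that all sixty tubes would share one high dose. If a setting is past the peak, repetition only measures the poor outcome more precisely. Our additive is LPC, and our endangered output is PC. In safflower, a large excess can send the label mainly into free fatty acid. The evidence is slight, nobody knows why, and flax may differ. But we might call both varieties hydrolysers and miss a real difference.

So first measure each variety's own LPC. Safflower has about 14 nmol per mg, but don't borrow that number. Spend sixteen tubes on duplicates at half, one, two and five times each pool, which should expose any strong dose dependence. Spread the rest across independent preparations, dosed at or just under their pools. Count diacylglycerol too, because it probably arises from new PC. And when you calculate amounts, remember that an equal native pool halves your specific activity.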